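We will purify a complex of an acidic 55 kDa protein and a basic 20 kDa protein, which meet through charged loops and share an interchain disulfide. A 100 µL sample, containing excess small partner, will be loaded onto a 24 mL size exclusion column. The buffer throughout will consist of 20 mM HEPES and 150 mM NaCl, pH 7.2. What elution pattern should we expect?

**Comments:** Overloading is the usual worry, but this sample is under 1% of the column volume.

Charged partners facing a separation raise another question, because fractionation can break weak associations and make them seem absent. Salt screens such contacts, sometimes so effectively that complexes survive only near 5 mM NaCl. That loss requires partners that are free to drift apart. Yours are covalently joined, and the buffer contains no reductant, so expect them to travel together, ahead of the excess small protein.

1. Equilibrate and run in 150 mM NaCl as drafted.
2. Collect fractions across both peaks.
3. Analyse them by nonreducing SDS-PAGE, and pool those with the linked species near 75 kDa.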